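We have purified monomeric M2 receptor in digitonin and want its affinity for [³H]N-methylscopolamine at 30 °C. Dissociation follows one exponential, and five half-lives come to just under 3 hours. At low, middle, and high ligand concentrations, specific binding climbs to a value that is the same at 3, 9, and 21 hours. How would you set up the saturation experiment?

Incubate for 3 hours, as your dissociation rate suggests. The five-half-life rule fails when binding peaks early and then slowly relaxes downward, as it does in digitonin extracts of M2 from Sf9 cells, which need about 15 hours. Your binding simply rises and stays put through 21 hours across the concentration range, so waiting longer gains nothing.

Use about ten concentrations spanning a tenth to ten times the estimated Kd. Subtract blanks containing excess atropine, and fit B = Bmax·L/(Kd + L), where B is specific binding and L is free radioligand.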